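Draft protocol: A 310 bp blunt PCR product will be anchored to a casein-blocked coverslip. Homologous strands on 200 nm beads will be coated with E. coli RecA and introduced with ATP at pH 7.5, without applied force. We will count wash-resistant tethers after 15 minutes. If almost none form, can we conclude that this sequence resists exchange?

Comments: The incoming strand must enter a short, immobilised partner that is paired from end to end. Such partners can react poorly, probably because they offer no easy place to start. Your PCR product is one, and at pH 7.5 it should give almost no exchange. You would be blaming the sequence for a failure that the construct already explains.

Complementary single-stranded ends raise stable tethering to about 10–20% of encounters, so rebuild the target before interpreting a negative.

1. Make a 5′-anchored strand fully complementary to the invading strand.
2. Anneal a shorter outgoing strand to its middle, leaving 35–40 nucleotides exposed at each end.
3. Gel-purify the hybrid, since bare anchor strands could capture beads without exchange.
4. Run it beside a control without RecA, expecting about 1% stable tethers there.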